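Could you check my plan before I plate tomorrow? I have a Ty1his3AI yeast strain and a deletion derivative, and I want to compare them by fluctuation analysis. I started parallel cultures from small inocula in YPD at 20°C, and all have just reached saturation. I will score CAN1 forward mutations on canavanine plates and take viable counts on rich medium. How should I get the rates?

A hasty verdict would wrongly reject these cultures for being saturated. That concern applies when selecting His+ cells to measure Ty1 mobility, where stationary phase and regrowth depress the readout, so cultures need immediate mid-exponential plating after matched doublings. You are scoring canavanine resistance, and can1 mutants ordinarily grow about as well as their parents in YPD. The reporter plays no part in your count.

Go ahead and plate each culture on arginine-free canavanine medium. Estimate mutations per culture by Luria–Delbrück maximum likelihood, divide by viable cells per culture, and report confidence intervals.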